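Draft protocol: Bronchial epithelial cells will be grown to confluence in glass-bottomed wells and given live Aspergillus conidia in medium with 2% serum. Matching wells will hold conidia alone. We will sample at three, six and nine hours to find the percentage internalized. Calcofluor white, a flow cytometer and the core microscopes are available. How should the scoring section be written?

Comments: The objects to be scored are alive, and will spend hours in company that their controls never meet. An organism under stress may stop making whatever a stain detects, so faintness is poor evidence of its whereabouts. In fly larvae, dormant tumour cells can lose a fluorescent label, possibly through reduced transcription, and seem to have vanished while still in place.

The tempting method here is to add calcofluor at the end and assume that dim conidia were sheltered inside cells. But epithelial cells leave even external conidia weakly stained, probably by halting germination. Your conidia-only wells would look fine at every time point while uptake came out far too high. Write the section around position:

1. Label all conidia before infection. Calcofluor is suitable for simply locating them.
2. At each time, fix and stain membranes with 5 µg/mL fluorescent wheat germ agglutinin for 30 minutes.
3. Acquire confocal z-stacks spanning the cells, and require full enclosure in orthogonal views.
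4. Score 100–200 cell-associated conidia per well, with triplicate wells in three independent experiments.
5. Report 100 × internal / (internal + surface-bound).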